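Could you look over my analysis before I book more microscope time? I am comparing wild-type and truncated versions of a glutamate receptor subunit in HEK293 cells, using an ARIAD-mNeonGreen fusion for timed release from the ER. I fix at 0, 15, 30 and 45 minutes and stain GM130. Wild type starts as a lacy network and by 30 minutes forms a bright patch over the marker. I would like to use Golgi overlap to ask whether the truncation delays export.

Go ahead with Golgi overlap. It misleads when normal cargo travels onward without visibly concentrating there, as GluN1/GluN2A can, and in that case you would stain the surface at 60 minutes. Your wild type forms a bright patch over GM130, so you already have a response against which a delay can show.

Keep acquisition settings identical for both constructs and avoid saturating that patch. Outline each cell, threshold GM130 without looking at the receptor channel, and subtract background. Then divide mean mNeonGreen intensity within the Golgi outline by the mean elsewhere in that cell. Aim for 50 cells or more per condition, spread over separate transfections, and test whether the change with time depends on the construct.

Retain all four time points, because a late rise and a weak rise can look identical in a single snapshot. Experience with Golgi accumulation is mixed from lab to lab, so include wild type in every session and confirm that its ratio climbs. A truncation that consistently lags behind it has evidence of slower early trafficking.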